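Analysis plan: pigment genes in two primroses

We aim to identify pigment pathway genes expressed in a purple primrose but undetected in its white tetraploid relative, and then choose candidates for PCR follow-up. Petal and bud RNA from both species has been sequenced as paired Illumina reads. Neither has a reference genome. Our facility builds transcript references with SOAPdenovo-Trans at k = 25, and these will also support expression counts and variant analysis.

A gene lost during assembly would become a false candidate, so reference completeness will be settled first. Conventional light trimming can reduce BUSCO recovery by about half in the facility's configuration, despite modestly improving it in Trinity and Trans-ABySS.

All SOAPdenovo-Trans input will therefore pass through Rcorrector and then Trimmomatic, using adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Read losses approaching one quarter will not prompt looser settings.

We will also assemble these reads at k = 21 and with multiple k-mers, where completeness can meet or exceed Trinity's. Trinity with lightly trimmed reads will provide the benchmark. Because Q15 is not an established optimum, the leading assembler will be run under both trimming regimes. BUSCO recovery, complete open reading frames and the proportion of reads mapping back will determine the final references, and only then will we list undetected pigment genes.

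Expression counting will use lightly trimmed reads, since more will map. Variant analysis will use uncorrected reads, because correction may erase real differences between the tetraploid's gene copies.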